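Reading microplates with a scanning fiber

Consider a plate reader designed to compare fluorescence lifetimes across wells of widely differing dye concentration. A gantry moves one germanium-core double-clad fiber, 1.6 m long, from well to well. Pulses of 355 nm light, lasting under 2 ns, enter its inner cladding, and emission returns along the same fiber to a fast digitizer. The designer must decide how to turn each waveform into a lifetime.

Averaging arrival times over the whole waveform would count any fiber fluorescence as dye emission. In Nufern SM-9/105/125-20A operated this way, that background leads the sample by roughly 16 ns, making dilute wells read too short. Timing separates the two even where their spectra coincide. Another fiber may behave differently, so first verify that a buffer well gives an unsaturated signal that ends before the weakest well's pulse starts. Then discard everything before the intervening valley, and report the remaining pulse's mean arrival time minus that of the instrument response, including fiber transit.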